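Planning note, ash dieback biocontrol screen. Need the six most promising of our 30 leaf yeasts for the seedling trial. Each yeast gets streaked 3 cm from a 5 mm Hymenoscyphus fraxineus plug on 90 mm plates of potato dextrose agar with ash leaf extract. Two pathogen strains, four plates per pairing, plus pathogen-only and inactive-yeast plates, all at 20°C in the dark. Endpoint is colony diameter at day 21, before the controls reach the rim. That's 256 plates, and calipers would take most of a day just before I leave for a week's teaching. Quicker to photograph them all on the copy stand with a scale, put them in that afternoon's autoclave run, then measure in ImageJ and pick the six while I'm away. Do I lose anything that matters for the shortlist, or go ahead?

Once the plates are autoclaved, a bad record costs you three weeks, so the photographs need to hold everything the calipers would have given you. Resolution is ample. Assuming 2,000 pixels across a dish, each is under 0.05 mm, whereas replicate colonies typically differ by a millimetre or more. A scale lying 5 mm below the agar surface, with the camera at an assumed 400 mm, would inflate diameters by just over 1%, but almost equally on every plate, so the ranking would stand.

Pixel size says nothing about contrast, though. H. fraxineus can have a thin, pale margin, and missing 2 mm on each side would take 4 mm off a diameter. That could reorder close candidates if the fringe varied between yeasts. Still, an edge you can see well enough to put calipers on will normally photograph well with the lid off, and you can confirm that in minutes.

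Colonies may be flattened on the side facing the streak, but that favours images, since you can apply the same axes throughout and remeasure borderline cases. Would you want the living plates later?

They hold one thing that neither pixels nor calipers measure. Two colonies of equal width, one alive and one dead, get the same score, although you would hardly rate the two yeasts as equally promising. Paling might hint at damage, but the direct test is whether the mycelium grows once it is moved away from the yeast. After autoclaving, finding out means repeating the three weeks.

Whether any of your yeasts kill can't be calculated. Limited experimental evidence suggests that some leaf yeasts do, sometimes against only one pathogen strain, and that colony size is a poor guide to which.

So photograph the plates, but hold the autoclave run until a 5 mm pathogen plug from each, including controls and weak inhibitors, is on fresh medium. Sample a consistent spot clear of the yeast. At an assumed minute each, that adds a little over four hours, using up much of your saving, and the agar needs pouring beforehand. Measure the images while away and read regrowth after about two weeks at 20°C. Give priority to yeasts that abolish or sharply cut regrowth of at least one strain and inhibit the other beyond the inactive control, keeping room for the strongest reversible inhibitors, which may yet do as well on seedlings.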